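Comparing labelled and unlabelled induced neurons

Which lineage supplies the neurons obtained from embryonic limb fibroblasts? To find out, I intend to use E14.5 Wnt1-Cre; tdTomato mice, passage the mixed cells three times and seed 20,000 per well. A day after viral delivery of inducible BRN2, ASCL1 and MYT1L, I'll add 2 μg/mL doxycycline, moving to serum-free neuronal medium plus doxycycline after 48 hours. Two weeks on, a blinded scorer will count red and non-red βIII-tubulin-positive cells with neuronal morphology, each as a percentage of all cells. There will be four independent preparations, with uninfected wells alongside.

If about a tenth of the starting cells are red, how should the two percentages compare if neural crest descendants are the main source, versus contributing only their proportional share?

Because both percentages use all cells as the denominator, their ratio is simply the ratio of red to non-red neurons. That directly measures which population supplies the neurons, while the uninfected wells reveal any that were carried over or arose spontaneously.

Selective death of non-red cells after factor expression could inflate the red share. However, moving from one red neuron per nine non-red to even parity would require a ninefold survival advantage, meaning the loss of nearly 90% of non-red cells with no red losses. Some death is expected, but nothing here suggests such selectivity, and it would be obvious because the non-neuronal cells would also become about half red. It would also change why red cells supplied the neurons without changing their origin.

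With a tenth of the cells red at seeding, a proportional contribution predicts a red percentage about one ninth of the non-red percentage. If neurons make up 2% of all cells, for example, that means 0.2% red and 1.8% non-red. If neural crest descendants are the main source, the red percentage should exceed the non-red, such as 1.6% against 0.4%. Equal percentages would already mean a ninefold higher yield per starting red cell.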